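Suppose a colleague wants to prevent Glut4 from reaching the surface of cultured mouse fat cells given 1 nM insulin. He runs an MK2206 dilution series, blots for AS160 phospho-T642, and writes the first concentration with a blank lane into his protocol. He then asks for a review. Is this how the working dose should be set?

Leftover phosphorylation of a substrate does not prove leftover function. Under these conditions, MK2206 can halt translocation before phospho-T642 is gone, so his blank lane may represent excess drug. Not every lab gets the same result, and he should check by measuring surface Glut4 alongside the blot across his series. If he means to attribute the block to Akt, drug-resistant Akt2-W80A must restore translocation at his dose, and its resistance shouldn't be assumed beyond 1 µM. He should adopt the smallest dose that holds surface Glut4 at its unstimulated level.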